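One night in darkness can leave a tagged protein adrift inside a leaf cell's chloroplasts, although it belongs in their internal membranes. According to my reading, light lets it finish the trip, probably by building the proton gradient needed for insertion. The protein's address is correct all along.

What I take from this is that making a molecule and delivering it can fail independently, and that failed delivery is easily mistaken for a property of the molecule.

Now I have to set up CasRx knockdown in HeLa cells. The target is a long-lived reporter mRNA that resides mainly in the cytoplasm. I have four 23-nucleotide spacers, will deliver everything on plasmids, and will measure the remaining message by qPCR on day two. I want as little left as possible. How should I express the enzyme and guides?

My components also face a journey, so I should ask where each ends up. The guide is my version of the leaf protein: it is transcribed in the nucleus and needed among the mature messages outside. The analogy cannot tell me whether it gets out, but U6 guides are known to stay mostly behind, even with cytoplasmic Cas13. Taking that default, I would underestimate my spacers and might begin a needless redesign.

My remedy has to be written into the DNA, where the botanists need only a lamp. A U1 cassette gives capped guides that are exported and work better with the same enzyme. I will order about 400 bp of human U1 promoter, an adenosine start, the direct repeat and then the spacer. These replace the entire snRNA, so neither the Sm site nor stem-loop 4 survives. Roughly ten native downstream nucleotides and the 3′ box close the cassette. I will pair it with untagged CasRx, which outperforms the export-tagged form, and include a non-targeting U1 guide.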